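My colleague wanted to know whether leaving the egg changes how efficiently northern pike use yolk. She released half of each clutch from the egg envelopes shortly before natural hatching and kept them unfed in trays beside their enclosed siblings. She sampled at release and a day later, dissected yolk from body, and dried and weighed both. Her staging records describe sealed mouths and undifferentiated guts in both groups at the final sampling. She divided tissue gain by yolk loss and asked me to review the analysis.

A hasty verdict would wrongly discount her figures as inflated by feeding. That worry belongs to comparisons in which the released larvae can eat. Such animals may swallow biofilm or debris in water that looks clean, gaining mass that their enclosed siblings cannot. One must then inspect both groups for yolk, foreign contents and feces, and limit conclusions about yolk to the period before ingestion.

Her staging records settle the matter. The mouths were still sealed and the guts undeveloped at the last sampling, so neither group could have fed during the experiment. Her calculation is appropriate, and I would complete it in the ordinary way.

1. Use each clutch's sample at release as the starting point for both of its treatments. Weighing is destructive, so changes must be estimated from mean masses per fish.
2. Confirm that the final samples were the same age, had been held at the same temperature and were dried to constant mass. Egg envelopes should be excluded throughout so that the weights are comparable.
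3. Subtract starting dry body mass from final dry body mass to obtain tissue gain. Subtract final dry yolk mass from starting dry yolk mass to obtain yolk loss.
4. Divide the gain by the loss for every clutch and treatment. Report yolk loss per day as well, since using yolk faster is different from getting more tissue out of it.
5. Take the difference between released and enclosed siblings within each clutch, and give the mean difference with a confidence interval, treating clutches as the replicates.

She has no need to repeat the work in filtered water, shorten the interval or list incidental feeding as an alternative explanation. Any difference that the paired comparison supports can be reported as a difference in yolk conversion over the stages she sampled. I recommend that she proceed with the analysis as it stands.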